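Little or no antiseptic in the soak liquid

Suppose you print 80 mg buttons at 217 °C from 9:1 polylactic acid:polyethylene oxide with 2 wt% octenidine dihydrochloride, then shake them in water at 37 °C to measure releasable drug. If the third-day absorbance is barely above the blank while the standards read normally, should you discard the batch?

Keep the batch and change the liquid. This printed blend releases almost no octenidine into water, whereas 2 wt% Tween 20 surfactant brings out nearly all of it in three days.

Shake fresh buttons in 20 mL each of that solution for 72 hours at 37 °C, and assay with matching standards and drug-free blanks. Include buttons in a medium reflecting their use, since culture media release roughly a tenth at most and Tween's relevance to wounds is unproven. Judge releasable content from the Tween result.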